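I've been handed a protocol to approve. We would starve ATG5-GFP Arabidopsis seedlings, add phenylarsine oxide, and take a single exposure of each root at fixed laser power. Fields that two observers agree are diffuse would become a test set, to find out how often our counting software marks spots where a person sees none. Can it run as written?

Bleaching is the obvious worry, but one exposure per root gives it little opportunity.

What makes me pause is the use of blank images as negatives. When a signal needs more than the underlying event, some blanks conceal real events. ATG5 needs to cluster as well as bind before I can see a dot, and with this drug it stays in the membrane fraction, probably spread among tiny stalled structures. If I labelled these fields "no recruitment", I would be putting the block too early, and it would take fractionation and an ATG8 lipidation assay to place it properly.

But the label is "no spot visible to a person". That stays true whether all the ATG5 is on membranes or none is. No blot could change which software calls disagree with the observers.

I'll approve it unchanged. We'll collect the fields, have both observers score them, and report software detections per field in images without detectable puncta.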